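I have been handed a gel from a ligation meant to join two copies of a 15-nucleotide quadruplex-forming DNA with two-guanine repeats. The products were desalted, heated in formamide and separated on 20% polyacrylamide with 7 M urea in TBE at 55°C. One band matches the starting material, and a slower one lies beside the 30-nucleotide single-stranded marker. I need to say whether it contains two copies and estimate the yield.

Sizing the upper band against the single-stranded ladder is what settles this. It runs at twice the starting length, so I will assign it as two joined copies.

Is there any reason to distrust that with this DNA? On a cold native gel containing potassium, there would be. A lone strand folded into two tetrads can lag behind its unfolded form simply because of how its loops are arranged. But these samples were desalted, heated in formamide and run hot in urea. A two-tetrad fold will not survive that, so there is no loop topology to affect migration, and mobility reports length.

I will therefore quantify as usual. I need an unsaturated image, local background subtraction and the integrated intensity of both bands. Upper-band signal divided by their sum estimates the fraction of material ligated. I will call the figure approximate, since staining can vary with length. Then I can report the two-copy product and cut it out for purification. Nothing here calls for NMR or melting curves.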